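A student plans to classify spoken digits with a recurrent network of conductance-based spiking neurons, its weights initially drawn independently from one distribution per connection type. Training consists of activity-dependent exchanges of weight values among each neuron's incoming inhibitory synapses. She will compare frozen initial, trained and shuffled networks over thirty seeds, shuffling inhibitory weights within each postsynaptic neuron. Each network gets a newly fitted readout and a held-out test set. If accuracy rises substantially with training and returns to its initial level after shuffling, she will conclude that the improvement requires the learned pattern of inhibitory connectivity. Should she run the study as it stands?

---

My first concern is that training might change overall inhibition. In a conductance-based neuron, that would alter firing rate and effective membrane time constant, either of which could improve classification. But exchanges preserve each neuron's exact set of incoming inhibitory weights, so its total and distribution cannot drift.

The network's own activity can still change the inhibition it receives, since large weights may migrate to the most active presynaptic cells. Shuffling would then alter the mean conductance. That effect, however, comes from which cell connects how strongly to which, so it is one way the learned pattern could work. It would only trouble a narrower claim, such as one about precise spike timing.

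Could shuffling do damage beyond erasing what was learned? It could if the initial network had structure, but the weights were drawn independently from one distribution per connection type. Randomly permuting them within that type gives a network statistically equivalent to a fresh initialization, whatever exchanges came before. A return to baseline is therefore expected by construction, and the main evidence is the trained network's advantage over both controls.

That leaves evaluation. Refitting the readout removes the penalty of applying an old decoder to changed dynamics, the held-out set guards against memorization, and thirty seeds should expose a substantial gain as more than a lucky draw.

I am confident that she can run the study as it stands. The stated outcome would support her conclusion for this network and task.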